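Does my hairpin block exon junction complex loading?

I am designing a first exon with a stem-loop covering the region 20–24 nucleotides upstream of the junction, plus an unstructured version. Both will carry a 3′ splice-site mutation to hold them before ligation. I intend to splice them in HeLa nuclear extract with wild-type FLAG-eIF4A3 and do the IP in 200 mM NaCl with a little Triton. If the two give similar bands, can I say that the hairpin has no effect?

Best answer: Bands in that sort of IP come from two sources, deposited complexes and eIF4A3 loosely associated with stalled RNA. The second needs no deposition site and most plausibly runs through spliceosomal proteins. Your hairpin could therefore block loading and still give a convincing band.

Supplement your buffer with 1% Empigen BB, both for binding and for each wash. The loose signal goes, and the deposited eIF4A3–MAGOH–Y14 core holds. Don't bother with UV, which changes little. Keep the bait in the reaction while splicing takes place.

As these are new substrates, include a stalled version with a 15-nucleotide first exon and confirm that it drops to the level of tag-only extract. Your unstructured RNA is the positive control.

A hairpin could also reduce first-step splicing, so don't compare raw bands. Run all of each IP beside 12% of its input and calculate (pulldown − tag-only background) ÷ input signal × 0.12.

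If the controls behave and the hairpin lowers recovery in Empigen, conclude that it impairs stable loading. If recoveries match, conclude that it permits loading.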